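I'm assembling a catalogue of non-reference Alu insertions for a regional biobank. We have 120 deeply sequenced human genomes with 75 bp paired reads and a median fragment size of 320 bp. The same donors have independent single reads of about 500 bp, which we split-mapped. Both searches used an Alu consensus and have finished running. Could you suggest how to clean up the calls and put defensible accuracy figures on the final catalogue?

Keep track of which evidence supports each call, because the right exclusion zone depends on it. One small buffer around known Alus will not be enough. The first three steps matter most.

1. Remove calls of either kind within 200 bp of anything named 7SLRNA. Alu originated from this RNA, so reads from its genes and pseudogenes can pass as Alu. RepeatMasker files them under srpRNA, outside an Alu selection. Expect to lose very few calls, but those errors can badly distort the short list of gene disruptions.
2. Remove pair-only calls within one fragment length on either side of any Alu-family annotation. Start from an upper percentile of each library's distribution, which will exceed your 320 bp median. Fragments in the tails look discordant, and when they reach into an existing Alu they can place a false insertion hundreds of bases away.
3. Waive step 2 for calls with uniquely anchored split reads. Your 500 bp reads identify junctions without relying on fragment size, and the wide mask would conceal real insertions across much of the genome. If you later split-map the 75 bp reads, validate their calls beside Alus first and keep a narrow mask if needed.
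4. Accept read-pair calls only with at least two fragments supporting each side. Unrelated repeat families need no mask.
5. Tune the distances, as the evidence for these exact widths is thin. For each evidence type, plot call density against distance to the nearest Alu and nearest 7SL. Extend the padding until the enrichment ends, and record how many known true insertions disappear.
6. Report false discovery as the fraction of randomly chosen calls from each method that PCR refutes. Assay gene-interrupting calls separately, because a random draw can miss uncommon artifacts.
7. Calculate s1 as the fraction of validated split-read calls recovered by pairs, and s2 as the reverse. Since your data sets are independent, estimate combined sensitivity as 1 − (1 − s1)(1 − s2).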